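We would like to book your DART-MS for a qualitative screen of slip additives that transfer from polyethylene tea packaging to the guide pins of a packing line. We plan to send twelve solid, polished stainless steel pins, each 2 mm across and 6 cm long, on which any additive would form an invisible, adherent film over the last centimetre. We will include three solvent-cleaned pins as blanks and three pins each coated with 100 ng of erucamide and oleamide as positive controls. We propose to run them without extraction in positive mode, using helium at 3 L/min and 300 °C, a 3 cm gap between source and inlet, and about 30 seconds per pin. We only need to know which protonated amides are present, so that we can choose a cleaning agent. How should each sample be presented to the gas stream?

A pin 2 mm across has nearly the shape of the glass capillaries routinely used to introduce DART samples, so helium should flow around it and carry on to the inlet. It fits easily in a 3 cm gap, and its 6 cm length lets me keep the holder well away from the coated end.

I would think about whether the gas could blow anything into the instrument, but a solid pin with an adherent film has nothing loose to shed. Steel will warm more slowly than thin glass, which could delay the less volatile erucamide. However, stainless steel conducts heat rather poorly for a metal, and the last centimetre weighs only about a quarter of a gram, so I expect 30 seconds in helium set to 300 °C to be enough. Uneven desorption would matter for quantitation, but you only need identities.

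Both amides protonate readily, and I would look for oleamide at m/z 282.28 and erucamide at 338.34. A film too thin to see can still give a strong signal, and extraction would mainly dilute it. These compounds are common background from laboratory plastics, but your cleaned pins will show that background on the same surface. Your 100 ng pins will likewise show whether heating and sensitivity are adequate in exactly this geometry. I am therefore quite confident that the screen will work as proposed.

I would go ahead and run the pins directly. Each would be clamped by its clean end in a metal holder on the rail, perpendicular to the stream and about midway between source and inlet, with the middle of its last centimetre on the gas axis. It would stay there for your 30 seconds, and the next would follow once the signal had returned to baseline.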